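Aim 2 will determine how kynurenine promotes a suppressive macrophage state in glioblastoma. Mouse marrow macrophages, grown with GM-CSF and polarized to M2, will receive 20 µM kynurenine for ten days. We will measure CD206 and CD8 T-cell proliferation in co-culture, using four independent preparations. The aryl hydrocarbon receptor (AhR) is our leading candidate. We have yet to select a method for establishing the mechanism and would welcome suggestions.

Review. The aim seeks a receptor before establishing which molecule reaches it. Over a prolonged culture, a natural metabolite can pass through several enzymes, and any activity of the resulting compounds gets recorded under its name.

Macrophages take kynurenine through three enzymes to quinolinate. Work confined to AhR could inflate a partial contribution into the whole mechanism and overlook those enzymes as targets.

I recommend testing conversion first, because macrophage-made quinolinate is the likely mediator of this slow response. Follow isotope-labeled kynurenine into quinolinate in cells and medium, and choose early and late endpoints from its appearance. Then compare vehicle, kynurenine and quinolinate, both metabolites at 20 µM, with and without kynureninase knockout or the kynurenine 3-monooxygenase inhibitor UPF648. Verify that product levels fall. The decisive result would be loss of kynurenine's effect on both readouts while quinolinate remains active. Only then probe the proposed NMDA receptor/Foxo1/PPARγ pathway, including receptor knockdown, since that assignment rests mainly on drugs.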